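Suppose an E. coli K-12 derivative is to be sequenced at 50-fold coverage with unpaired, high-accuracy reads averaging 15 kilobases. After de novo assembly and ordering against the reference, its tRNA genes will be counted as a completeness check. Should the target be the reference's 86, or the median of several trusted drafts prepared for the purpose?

Base errors that hide genes from the predictor are little concern with such accurate reads.

The plan does resemble others in which a count depends on how well each sequence is recovered. In probe-based RNA assays, for example, genes with fewer working probes read low. For assembly to discriminate against tRNA genes, however, their repeats must outrun the reads. With unpaired 400-base reads they do: contig-breaking arrays tend to vanish whole, most rRNA-operon tRNAs follow, and about 46 genes remain despite extra coverage.

Here the reads average 15 kilobases. They cross both the arrays and the roughly 5-kilobase rRNA operons, anchoring each in unique flanking sequence. Use the reference count as the target, expect all or nearly all 86, and investigate a substantial shortfall as usual.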